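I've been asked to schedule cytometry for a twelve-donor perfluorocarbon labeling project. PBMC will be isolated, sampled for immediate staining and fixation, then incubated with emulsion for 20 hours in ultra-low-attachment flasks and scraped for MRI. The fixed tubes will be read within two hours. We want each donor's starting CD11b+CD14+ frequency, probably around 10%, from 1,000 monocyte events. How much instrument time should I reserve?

Dyes deteriorating in storage would be the obvious worry, but these tubes wait two hours at most. What catches my eye is a composition measurement in a workflow with a harvest, where unevenly recovered cells can be undercounted. After overnight labeling, measured monocytes can drop 8- to 17-fold, perhaps by sticking to plastic or internalizing CD14. That would mean budgeting for only 5–12% of the unlabeled frequency.

Either route requires the counted cells to have met the emulsion, though. Mine are removed and fixed beforehand, and never enter the flasks.

Ordinary arithmetic will do. At 10%, I need 10,000 events, and 30,000 allows for donor variation. At 500 events per second, that is a minute per tube. I'll reserve an hour for all twelve, including setup and controls.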